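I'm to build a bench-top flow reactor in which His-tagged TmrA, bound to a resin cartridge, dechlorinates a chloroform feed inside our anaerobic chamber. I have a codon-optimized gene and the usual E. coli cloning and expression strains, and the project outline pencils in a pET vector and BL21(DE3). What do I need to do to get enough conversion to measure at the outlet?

My cartridge will bind tagged protein whether or not it contains cobalamin and its two iron-sulfur clusters, so I need to plan around activity. That makes the strain my biggest decision. With the same trc plasmids, TmrA lysate from DH5α yields about five times as much product as lysate from BL21(DE3).

I also want the B12 uptake plasmid pRSFDuet-BtuCEDFB. Its T7 promoters make it look useless in a strain without T7 polymerase, but it about doubles TmrA's cobalt, iron and activity there. How it manages that is unknown.

My steps will be these.

1. I'll clone the gene into pTrcHisA and put it into DH5α with the uptake plasmid.
2. I'll grow the cells with aeration at 37 °C in Terrific Broth containing 50 µg/mL each of ampicillin and kanamycin, adding 1 µM hydroxocobalamin at OD600 0.4–0.6.
3. At OD600 0.8–1.0, I'll chill and seal the flask and purge it with nitrogen for an hour. Cysteine, ammonium ferric citrate and 1 mM IPTG go in before 12 hours of shaking at 15 °C. Everything afterwards stays anoxic.
4. I'll lyse each gram of cells in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 5% glycerol and 0.1% Triton X-100.
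5. I'll assay 500 µL of cleared lysate in 2 mL without headspace, using 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and 1 mM chloroform, overnight at room temperature.
6. I'll purify the enzyme and divide moles of cobalt by moles of protein, with one meaning full cobalt loading.

Before the large batch, I'll run small cultures of both strains with and without the uptake plasmid, reading product from equal cell masses early and overnight. The most active combination will supply the cartridge, and my first job is the pTrcHisA cloning.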